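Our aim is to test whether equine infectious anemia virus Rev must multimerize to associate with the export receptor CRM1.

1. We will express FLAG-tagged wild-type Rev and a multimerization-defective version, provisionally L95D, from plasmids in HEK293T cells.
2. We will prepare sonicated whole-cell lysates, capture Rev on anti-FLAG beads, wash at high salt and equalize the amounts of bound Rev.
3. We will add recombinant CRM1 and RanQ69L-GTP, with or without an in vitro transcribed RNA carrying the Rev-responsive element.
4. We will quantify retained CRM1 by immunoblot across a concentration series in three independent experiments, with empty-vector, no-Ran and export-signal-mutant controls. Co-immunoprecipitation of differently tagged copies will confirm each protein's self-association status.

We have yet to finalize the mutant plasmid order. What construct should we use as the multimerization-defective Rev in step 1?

The mutant has to lose self-association while keeping its direct CRM1 contact, so I first check where the substitution falls. Changing a leucine could damage a leucine-rich export signal and make the result circular. But EIAV Rev is arranged differently from HIV-1 Rev, with its export signal at roughly residues 31 to 55. Leucine 95 lies well outside it, in the predicted central helical region, where a charge should disrupt hydrophobic packing between subunits.

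Next I ask whether the mutant could look defective for incidental reasons. It might express poorly or sit in a different compartment, but sonicated whole-cell lysates and equalized bound Rev take care of that. It might bring along different cellular partners, but the high-salt wash should remove most of them, and CRM1 and Ran are supplied afresh. It might also bind the response element less well. That would complicate the reactions containing RNA, but those without it test CRM1 association separately. Nor do I have to assume that L95D fails to multimerize, because the co-immunoprecipitation tests that.

Could the aspartate disturb the fold more widely? It could, although I expect a short export signal some forty residues away to remain available, and a gentler substitution would risk leaving self-association intact. A deletion would be more disruptive still. I see no better first choice, though a loss of binding would support a need for multimerization without strictly proving it.

The concern I cannot dismiss comes from the beads. Anti-FLAG antibodies are bivalent and closely packed, so they could hold defective Rev molecules together and partly mimic a multimer. That matters chiefly if the mutant binds CRM1 as well as wild type does, and changing the mutation would not cure it.

I am fairly confident in the provisional choice. I would order full-length EIAV Rev L95D, with the same backbone and FLAG placement as the wild type. If it retains CRM1 normally, I would repeat that comparison in solution with peptide-eluted Rev before concluding that multimerization is dispensable.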